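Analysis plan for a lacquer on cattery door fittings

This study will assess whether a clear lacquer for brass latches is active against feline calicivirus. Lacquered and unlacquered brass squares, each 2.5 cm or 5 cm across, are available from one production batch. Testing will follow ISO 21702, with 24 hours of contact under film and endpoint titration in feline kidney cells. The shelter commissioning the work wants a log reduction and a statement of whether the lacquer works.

Rationale. Brass contains copper and may inactivate virus itself. Comparing lacquered with bare brass measures only improvement over the metal, so an active lacquer could score zero or below. Even stainless-steel filter can reduce recoverable coronavirus OC43 by several log during a wet day. That evidence is narrow and cannot predict this combination, so substrate activity will be measured directly.

Controls. Every run will include at least three empty sterile plastic dishes sharing the specimens' inoculum, cover film, incubation and recovery. Extra bare squares will be recovered at once. Cytotoxicity and neutralisation will be checked, although passing does not establish that brass is inert.

Estimates. Mean log₁₀ titres per cm² will be designated U₀ for the baseline, P for incubated plastic, U for incubated brass and C for lacquered brass. We will present four contrasts:

- U₀ − P estimates natural decay.
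- P − U estimates the activity of brass.
- P − C estimates the activity of the lacquered article.
- U − C is the standard reduction.

Decision rules. Absolute titres will first be compared with the detection limit and the standard's minimum control recovery. If U is near P and well above detection, the standard reduction will suffice. If both have collapsed, contact will be shortened. If U is far below P, a small reduction will not be interpreted as inactivity, and a drying test will follow.

Drying test. Lacquered and bare 2.5 cm squares and plastic will each receive 75 µL of virus, stand uncovered in a safety cabinet until dry (around three hours), and undergo recovery and titration. U − C will be attributed to the lacquer only if U remains close to P. Brass may stay active during drying, in which case we will state that the lacquer's own contribution is unresolved.

Reporting. P − C will be identified as outside the standard and as possibly including exposed metal. Losses may reflect retention as well as inactivation. If lacquered brass is active but inferior to bare brass, the shelter will be told both facts.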